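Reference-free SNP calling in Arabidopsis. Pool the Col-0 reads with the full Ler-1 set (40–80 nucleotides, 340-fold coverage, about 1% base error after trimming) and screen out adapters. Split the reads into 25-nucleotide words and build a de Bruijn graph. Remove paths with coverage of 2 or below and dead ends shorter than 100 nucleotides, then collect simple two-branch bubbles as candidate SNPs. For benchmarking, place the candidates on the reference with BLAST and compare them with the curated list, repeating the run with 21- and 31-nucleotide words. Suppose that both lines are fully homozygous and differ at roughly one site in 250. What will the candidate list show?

A true SNP produces two branches of 25 words each, but so does a sequencing error that recurs often enough. The question is whether a coverage cutoff of 2 separates them at this depth.

At 340-fold coverage and 1% error, each position collects about 3.4 wrong calls, or 1.1 for each alternative base. Taking reads of roughly 60 nucleotides, and allowing for read ends and other errors, a correct Ler-1 word occurs about 160 times and each single-error version about 0.5 times. Poisson sampling gives each such version a chance of roughly 2% of appearing three or more times. With three alternatives per position, about 5% of positions yield a surviving false word, compared with 0.4% carrying a real SNP. Across 120 megabases, that means millions of false words against about 480,000 SNPs.

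Many of these will form dead ends and be clipped, because a bubble needs support along its whole branch. However, overlapping words come from the same reads and tend to survive together, and real errors favour particular contexts. If only a tenth closed into bubbles, they would already rival the true SNPs. The dead-end filter cannot remove these, and those overlapping a real SNP add branches that disqualify it as a simple bubble. Changing the word length to 21 or 31 alters the numbers without fixing the cutoff.

Diverged repeats will also contribute false bubbles, but recurrent errors alone are sufficient to spoil the result.

The list will therefore be heavily contaminated, and probably dominated, by error bubbles, typically with one branch covered only three to five times, while missing some curated SNPs. BLAST will place these false candidates perfectly well. The remedy is to subsample Ler-1 to about 40–50-fold, or raise its cutoff to around 10 as guided by the word-count histogram. Col-0 needs a threshold suited to its own depth, and each branch should be supported by only one line.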